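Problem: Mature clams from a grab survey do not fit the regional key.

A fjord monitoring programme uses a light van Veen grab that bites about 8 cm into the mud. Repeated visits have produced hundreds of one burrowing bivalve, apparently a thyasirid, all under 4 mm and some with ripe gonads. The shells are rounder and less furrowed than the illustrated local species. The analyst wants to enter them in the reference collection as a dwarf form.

Possible cause: The grab may be collecting only the smaller part of the population. It takes the same shallow, narrow bite on every visit, so repetition cannot reveal animals below its reach and may miss sparse ones. Clams can breed well before reaching their final size and outline.

What to do: Above all, obtain a large volume of deeper mud from the same ground, using a deep-cutting dredge or archived hauls of that kind. If long cores are available, sieve their lower layers separately. Compare maximum lengths by gear and penetration. Test whether larger shells, including those of the keyed species, share the small ones' larval shell characters or DNA. Then graph height divided by length against length. A trend that has not levelled off means the outline should not be treated as final.

How to decide: An unchanged size limit in deep, bulky samples supports a small form. Until then, record observed maximum and ripe sizes separately and mark full-grown size and shape as unknown. Support comes from a handful of deep-sea observations, and deeper burial is an untested explanation, so rely on your local check.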